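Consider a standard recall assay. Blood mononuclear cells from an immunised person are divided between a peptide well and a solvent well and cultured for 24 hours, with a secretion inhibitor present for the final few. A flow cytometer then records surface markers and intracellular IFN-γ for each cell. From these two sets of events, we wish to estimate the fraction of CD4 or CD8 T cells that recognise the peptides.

Start with how a cell becomes positive. Conventional T cells that recognise peptide respond first. Their secreted IFN-γ then drives mucosal-associated invariant T (MAIT), γδ and NK cells to make IFN-γ themselves. By 24 hours, this second wave can supply most positive events.

A CD3+CD8+ gate is therefore a mixture. Let f and g be its MAIT and γδ fractions, and let c, m and d be the peptide-induced response rates of conventional, MAIT and γδ cells. With background b, the peptide well reads:

P = b + (1 − f − g)c + fm + gd.

The solvent well has no first wave and hence no second, so it reads only b. Subtraction leaves both bystander terms. Requiring CD69 also leaves them, because bystanders upregulate it.

For illustration, set g = 0, f = 0.05, m = 10% and c = 0.2%. The subtracted result is 0.19% + 0.5%, or about 0.7%, more than triple the truth. Most MAIT cells express CD8, so the CD4 gate should suffer less.

To recover c, make f and g zero:

1. Keep live, single CD3+ lymphocytes, thereby dropping NK cells.
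2. Remove TCRγδ+ cells.
3. Remove Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive cells.
4. Gate CD4 and CD8 within what remains.
5. Divide each IFN-γ+ count by its conventional parent count.
6. Subtract the solvent fraction obtained with identical gates.

Alternatively, make m and d negligible by stopping at about eight hours.

The gating solution assumes that activated MAIT cells keep their markers, so confirm that their frequency is similar in both wells. The mechanism also offers a test: blocking anti-CD119, added at 10 μg/ml before stimulation, should reduce bystander IFN-γ relative to an isotype control while sparing c. The evidence comes from spike peptides after vaccination, so measure m and d yourself for other antigens or intermediate durations.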